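Seeing weak fear learning in mice that have watched others receive tones and shocks, you might fault the demonstration. Housing can be responsible instead: C57BL/6J observers isolated from the previous day later freeze less than those left with cagemates, for unknown reasons. How an animal has been living can change its response to a fixed challenge.

**Exercise**

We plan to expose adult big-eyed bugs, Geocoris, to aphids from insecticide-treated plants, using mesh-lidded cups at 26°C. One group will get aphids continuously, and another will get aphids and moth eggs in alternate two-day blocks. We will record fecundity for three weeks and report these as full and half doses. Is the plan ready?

**Solution**

The labels assume equal responses from animals maintained differently, although bodily condition lingers. Egg feeding occupies the place of housing, and aphid feeding that of fear training. If eggs blunt later appetite, the half dose is overstated, and avoidance could pass for tolerance.

Another predatory bug, Orius, eats only about a third as much poor prey between two-day spells of rich food, probably coasting on reserves. For Geocoris this is only a suspicion, so pilot first. Compare fecundity on eggs and untreated aphids, and count test aphids eaten under both schedules over several cycles, with predator-free controls. Label the groups by measured intake, since "half" could be nearer 15%.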